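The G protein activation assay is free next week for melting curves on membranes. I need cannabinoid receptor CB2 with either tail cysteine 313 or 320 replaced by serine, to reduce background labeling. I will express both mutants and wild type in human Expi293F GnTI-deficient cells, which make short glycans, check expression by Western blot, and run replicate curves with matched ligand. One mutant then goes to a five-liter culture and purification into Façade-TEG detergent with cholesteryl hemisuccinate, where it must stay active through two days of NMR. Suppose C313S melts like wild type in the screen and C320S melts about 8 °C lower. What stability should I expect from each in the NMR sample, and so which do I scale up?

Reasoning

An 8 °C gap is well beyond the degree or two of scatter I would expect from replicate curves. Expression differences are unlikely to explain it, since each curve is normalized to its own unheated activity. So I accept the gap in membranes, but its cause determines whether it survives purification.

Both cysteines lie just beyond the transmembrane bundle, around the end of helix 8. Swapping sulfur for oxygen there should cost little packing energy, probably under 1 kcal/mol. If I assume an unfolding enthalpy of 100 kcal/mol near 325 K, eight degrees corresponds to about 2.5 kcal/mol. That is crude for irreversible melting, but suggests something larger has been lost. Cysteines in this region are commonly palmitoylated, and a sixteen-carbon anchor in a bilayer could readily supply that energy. Yet an energy of the right size does not locate the lipid. Could 313 carry it, with the surrounding membrane masking its loss? If so, moving into Façade-TEG would expose a weakness that the screen never tested. Nothing in a membrane midpoint excludes that.

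No further calculation will give the direction, which is suggested only by experimental results on the purified receptor. Cysteine 313 is the acylated one, and replacing it tends to leave CB2 markedly unstable in detergent despite normal melting in membranes. The penalty for replacing 320 largely disappears on purification. Support for this is limited, and it does not separate losing palmitate from changing the side chain.

My forecast is that C320S will be near wild type in the NMR sample and C313S will lose activity considerably faster, so C320S is the one to grow. As I am only moderately sure, I would first use next week's assay time on small purified batches of all three proteins, comparing retained activity after two days under the intended NMR conditions.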